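Can a cell pass its quality checks and still be disturbed? Sealing a recording pipette onto a cultured neuron sends a calcium signal through nearby cells, leaving some briefly easier to excite. Their input resistance, the customary check, stays steady. Preparation can thus shift the quantity of interest while sparing the signs of health.

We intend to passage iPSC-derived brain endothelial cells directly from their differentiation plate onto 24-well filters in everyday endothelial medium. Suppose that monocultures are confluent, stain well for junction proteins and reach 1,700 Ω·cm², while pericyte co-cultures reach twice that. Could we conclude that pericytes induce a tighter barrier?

This control is also freshly manipulated, and its response could escape routine inspection. Passaging matches the pipette, while confluence and staining match input resistance. Here the error runs downward: plating stress can halve resistance in a healthy-looking sheet, and pericytes reverse the loss. The doubling could be entirely rescue. Waiting works for neurons, but these sheets deteriorate, so intervene at seeding.

1. Give fresh cells, like thawed ones, 10 µM Y-27632 for the first 24 hours. Keep an untreated set for comparison.
2. Remove the drug from both compartments, then culture each set with and without pericytes.
3. Report rescue if pericytes only raise untreated cells to the treated monoculture's level, and enhancement if they surpass a high, stable treated control.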